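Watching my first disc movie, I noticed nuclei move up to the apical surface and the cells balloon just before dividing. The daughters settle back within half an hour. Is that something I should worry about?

No, that's normal, and you're watching healthy cell division. The disc proper is a pseudostratified epithelium, with tall, thin cells whose nuclei sit at different depths. Before dividing, each nucleus moves to the apical surface (interkinetic nuclear migration) and the cell rounds up to make room for its spindle. The daughters then elongate and their nuclei sink back, and half an hour is a reasonable time for that.

Carry on with the same settings. I'd only reduce the light or check the medium if you start to see:

1. Cells staying rounded for an hour or more without dividing.
2. Divisions dropping off sharply within the first few hours, especially if an unimaged disc keeps going.
3. Widespread blebbing or a buildup of fragmented nuclei on the basal side.

If you want to count divisions, take a stack every five minutes or so to avoid missing any, and start it a few microns above the apical surface to allow for drift. Keep this movie as a reference for how a healthy disc looks.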